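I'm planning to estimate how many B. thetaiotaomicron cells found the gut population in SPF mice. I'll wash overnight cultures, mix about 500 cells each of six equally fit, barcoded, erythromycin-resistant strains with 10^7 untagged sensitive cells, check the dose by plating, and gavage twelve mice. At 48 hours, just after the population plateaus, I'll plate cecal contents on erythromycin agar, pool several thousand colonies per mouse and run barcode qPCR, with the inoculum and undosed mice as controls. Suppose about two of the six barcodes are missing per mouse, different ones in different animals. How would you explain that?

That looks like a random colonization bottleneck, with roughly 20,000 founders per mouse. If cells establish independently, the chance of losing a barcode is e^(−m), where m is its mean number of founders. Losing a third gives m ≈ 1.1 out of 500 cells, or about 0.2%, which I then apply to your 10^7 dose. Different barcodes disappearing in different mice fits chance, since a weak or underdosed strain would go missing repeatedly.

Could a beneficial mutant have swept the others out instead? Growing from that many founders to around 10^10 cells takes roughly 20 doublings. Even a mutant growing 10% faster from the outset would gain only about fourfold, while hiding a barcode among several thousand colonies takes a shift of hundreds of times. Forty-eight hours is too short for that to explain your losses.

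So I'd fit the Poisson model across all 72 barcode–mouse combinations, using the plated doses. Expect a 95% interval of roughly 16,000 to 30,000 founders.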